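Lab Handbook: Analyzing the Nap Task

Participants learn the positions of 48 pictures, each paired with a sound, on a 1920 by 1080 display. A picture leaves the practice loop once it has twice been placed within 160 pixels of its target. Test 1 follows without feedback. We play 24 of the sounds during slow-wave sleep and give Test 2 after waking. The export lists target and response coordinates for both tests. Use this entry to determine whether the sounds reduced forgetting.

1. Record before analysis that the primary outcome is drift between the two tests, with target error secondary. This decision matters most. Our practice loop lets people settle on somewhat incorrect positions, and a sound presumably brings back the position they settled on.

2. Exclude pictures with Test 1 errors more than two standard deviations above that participant's average, because a guess cannot anchor a measurement. Equate the played and unplayed sets on Test 1 error so that they start level.

3. Calculate drift as sqrt((x2 − x1)² + (y2 − y1)²), where 1 and 2 denote the tests. Calculate error by replacing (x1, y1) with the target. Do not substitute change in error or baseline-adjusted error, since both ignore direction. A response 60 pixels above the target that moves 25 pixels left gains only 5 pixels of error.

4. Ignoring cue labels, confirm that mean drift is the smaller score for a majority of participants. Otherwise, Test 1 offsets may be largely response noise, and you should switch to error. Decide now so that the cueing result cannot influence you.

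5. Compute unplayed minus played mean drift within each participant, and test those values against zero. Values above zero mean that cued memories moved less.

6. Model Test 2 responses as a two-dimensional Gaussian on the Test 1 position mixed with a flat density of 1/(1920 × 1080), because a few wild guesses can dominate a mean. Pool participants when data are sparse. Label a response remembered if the Gaussian is its likelier source, and compare rates across conditions. Repeat with the Gaussian on the target.

7. Put both outcomes in the report, because stability does not guarantee correctness. Persistent offsets are well documented, whereas better detection of cueing effects is still provisional.

8. Revisit this choice if the protocol changes. Tighter practice brings the scores together, and error takes priority if you add restudy after Test 1 or ask about correctness.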